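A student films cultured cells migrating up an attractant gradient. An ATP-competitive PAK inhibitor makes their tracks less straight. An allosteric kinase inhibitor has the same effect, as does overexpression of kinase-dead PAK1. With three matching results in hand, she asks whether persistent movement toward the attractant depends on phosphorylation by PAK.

Such tracks can arise because necessary phosphorylation is lost, or because inactive PAK does something extra. In fibroblasts, it apparently collects as a scaffold and provokes surplus PI3K signalling.

**1. Why does the threefold agreement leave her question open?**

Every treatment supplies inactive PAK that still binds partners, so all three could share an on-target gain of function.

**2. What should she measure first?**

She should compare drug with vehicle for the phospho-AKT/total AKT ratio, cortactin rings and spreading. Findings differ across laboratories, making her own check essential. Phospho-AKT drops in certain cancer lines, but a drop cannot exclude local PIP3 patches.

**3. Which experiment separates the explanations?**

She should track cells in vehicle, PAK inhibitor, PI3K inhibitor and both. Each response is persistence (net displacement/path length, over equal times) with a gradient minus persistence without one. The response must survive PI3K inhibition alone, and co-treatment must quiet excess signalling while PAK remains blocked. Rescue then shows that catalysis is dispensable under those conditions. A shortfall against PI3K inhibition alone favours, but does not prove, a direct requirement.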